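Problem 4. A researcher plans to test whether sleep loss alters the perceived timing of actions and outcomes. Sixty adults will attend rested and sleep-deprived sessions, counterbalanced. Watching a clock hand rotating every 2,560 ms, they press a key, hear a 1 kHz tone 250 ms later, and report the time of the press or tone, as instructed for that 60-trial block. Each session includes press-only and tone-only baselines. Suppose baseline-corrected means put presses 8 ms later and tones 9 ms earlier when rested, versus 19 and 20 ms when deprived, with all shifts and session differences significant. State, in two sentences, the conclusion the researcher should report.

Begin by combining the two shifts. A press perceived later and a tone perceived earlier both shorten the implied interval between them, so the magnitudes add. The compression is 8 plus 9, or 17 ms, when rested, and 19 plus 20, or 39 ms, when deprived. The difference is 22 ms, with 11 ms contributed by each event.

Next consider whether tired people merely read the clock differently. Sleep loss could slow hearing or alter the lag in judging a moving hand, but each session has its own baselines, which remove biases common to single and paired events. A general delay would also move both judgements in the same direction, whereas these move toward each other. But is there a mistake that can occur only when both events are present? Someone who loses track of the instruction may report the tone in a press block, or the press in a tone block. Each such report lands about 250 ms toward the other event, and single-event baselines cannot subtract it. The mean moves by roughly the error rate times the delay, so 8 to 9 ms needs only about 3% of trials, and 19 to 20 ms about 8%. That rise is plausible after sleep loss, and the means cannot distinguish it from a perceptual change. The researcher should therefore report the following.

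Reported press and tone times shifted toward each other more after sleep deprivation (19 and 20 ms) than after rest (8 and 9 ms). Because a rise in wrong-event reports from about 3% to 8% could produce this pattern, stronger perceptual binding cannot be claimed until each person's untrimmed trials are fitted with a false-report mixture and compared with no-shift and causal-inference models.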